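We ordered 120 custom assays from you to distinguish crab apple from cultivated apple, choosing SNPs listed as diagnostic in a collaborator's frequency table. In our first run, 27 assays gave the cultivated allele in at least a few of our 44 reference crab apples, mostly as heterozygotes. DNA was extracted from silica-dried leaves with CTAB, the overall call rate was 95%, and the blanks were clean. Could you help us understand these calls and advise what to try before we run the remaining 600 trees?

Most likely, many of these calls are real and the SNPs are not fully diagnostic in your crab apples. An allele can look absent in a table based on few trees, another region or pooled DNA, which easily misses frequencies of a few percent. Ask your collaborator how the table was made. Some reference trees may also have cultivated ancestry, which is common even in convincingly wild specimens. Miscalling comes third, and clean blanks do not exclude it.

The quickest check is to sort the calls by tree and by assay. Cultivated alleles scattered across many trees suggest shared variation. If the same few trees carry them, suspect backcrosses and remove those trees from the reference set once confirmed. First generation hybrids are unlikely, since they would also be heterozygous at most of the other 93 markers. An assay calling nearly every tree heterozygous probably amplifies a second copy in apple's duplicated genome and should be dropped or redesigned.

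Next, inspect the cluster plots for the 27. True heterozygotes form a tight, separate group, whereas weak or trailing points suggest miscalls, especially in samples with low call rates. CTAB leaf extracts can retain polyphenols, so try fivefold and tenfold dilutions, then extraction with 1 to 2% PVP or a column cleanup if needed.

Before the 600, run one small plate with fresh extracts of 8 to 12 affected trees, a few unaffected ones, several cultivars and a known hybrid. An equal mix of wild and cultivar DNA can substitute where they are opposite homozygotes. Sanger sequencing a few disputed calls will settle any remaining doubt.

Keep assays that cluster cleanly and still show a large frequency difference, and estimate ancestry with STRUCTURE or NewHybrids, using your verified crab apples and 20 to 30 diploid cultivars as references. A single cultivated allele should not make a tree a hybrid. Even without all 27, the other 93 should identify first crosses and most first backcrosses, provided they distinguish your cultivars.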